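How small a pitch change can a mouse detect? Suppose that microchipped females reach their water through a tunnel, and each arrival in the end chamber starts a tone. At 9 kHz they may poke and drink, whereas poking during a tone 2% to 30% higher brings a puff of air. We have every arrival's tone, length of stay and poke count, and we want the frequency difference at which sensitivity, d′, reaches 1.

Let mice seeking water withhold with probability H on punished arrivals and F on safe ones. Then d′ = z(H) − z(F), with z the inverse cumulative normal. If a fraction u merely dash through, never poking, we instead observe

H* = u + (1 − u)H and F* = u + (1 − u)F.

False alarms rise most, shrinking d′ and overstating the threshold. To reduce u, find the brief, nearly pokeless spike in the histogram of safe stays, and remove everything that short. Since u enters both equations, one cutoff must serve both tones. Real escapes can also be brief, so give the threshold before and after removal.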